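A wheat marker that survives the loss of a chromosome's end seems to lie nearer the centromere than the break. That reading can be wrong, because a deletion line may retain an invisible scrap of the tip.

Similarly, the reference strain of the bacterium Gardnerella vaginalis suggests that the species secretes no formate. Its relatives do, and the reference is probably exceptional because a mutation cuts short the enzyme that makes the compound. Each stock has an unadvertised peculiarity.

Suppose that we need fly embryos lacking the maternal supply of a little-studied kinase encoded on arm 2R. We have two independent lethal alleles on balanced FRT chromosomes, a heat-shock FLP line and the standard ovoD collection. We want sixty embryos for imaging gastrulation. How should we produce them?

Selection with ovoD would pair each allele with an engineered chromosome merely presumed intact, and such stocks pass their own lesions into experiments. Like the wheat line or reference bacterium, it could differ from its description, here killing the intended mothers.

For the kinase this is only a suspicion. However, the common 2R ovoD chromosome is lethal over grainyhead (grh) alleles, probably because the insertion disrupts grh.

Therefore cross both alleles to it without heat shock. If about a third of adults lack balancers, use ovoD. If that class is missing with both, proceed as for grh: induce clones over a matching FRT ubi-GFP chromosome, use non-GFP fathers, and hand-pick GFP-negative embryos. Check that any paternal balancer marker appears in half, since ftz-lacZ can go undetected without maternal grh.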